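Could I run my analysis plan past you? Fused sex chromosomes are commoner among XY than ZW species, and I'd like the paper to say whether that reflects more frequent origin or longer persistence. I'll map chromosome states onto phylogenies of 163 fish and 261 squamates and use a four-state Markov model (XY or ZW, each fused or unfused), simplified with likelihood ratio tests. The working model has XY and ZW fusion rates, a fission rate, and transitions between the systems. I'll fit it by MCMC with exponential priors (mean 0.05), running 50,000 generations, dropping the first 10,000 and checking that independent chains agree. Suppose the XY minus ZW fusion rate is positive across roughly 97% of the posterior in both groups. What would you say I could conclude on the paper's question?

What catches my eye is that you have two fusion rates but only one fission rate. Persistence is half of your question, and the model makes fusions revert equally fast in XY and ZW lineages.

Would that change the reading? Ignoring switches between systems, the equilibrium odds of being fused are the fusion rate divided by the fission rate. A threefold excess could come from gaining fusions three times as fast or losing them a third as fast. With fission shared, either history will tend to appear as a higher XY fusion rate. The trees do hold some separating information, since durable fusions should mark older, larger clades, but there will probably be few ZW fusions from which to estimate loss. A nonsignificant likelihood ratio test would therefore be weak grounds for equating the rates. Agreement between chains only supports convergence under that assumption.

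So you could say that fusions establish faster in XY lineages, with about 97% posterior probability, provided loss rates are equal. You couldn't yet say that origin rather than persistence explains the excess.

I'd refit with separate fission rates, examine the joint posterior of the gain and loss differences, and vary the priors. Then simulate a persistence-only history on your trees to see how often it fools you. If the fusion difference survives, you have evidence for more frequent establishment. If gain and loss simply trade off, report that these data can't separate them.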